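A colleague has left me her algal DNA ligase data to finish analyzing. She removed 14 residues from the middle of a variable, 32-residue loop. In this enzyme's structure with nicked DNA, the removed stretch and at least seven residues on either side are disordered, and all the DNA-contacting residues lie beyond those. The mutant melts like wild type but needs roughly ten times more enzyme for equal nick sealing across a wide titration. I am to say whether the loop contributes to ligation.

A deletion can exaggerate a loop's role when an endpoint takes out an ordered hinge residue that contacts the substrate, as can happen with boundaries borrowed from a homolog. Here both cuts fall well inside the disordered region of our own enzyme's DNA-bound structure. The hinges and their contacts remain, with slack on each side. There is no lost boundary contact to restore, so I can interpret the comparison as it stands.

I will plot the fraction sealed against enzyme concentration for both proteins, read off the amounts giving equal conversion below the plateau, and report their ratio with its uncertainty. The melting curves will go beside that plot, since they argue against general misfolding.

My conclusion will be that the loop's body probably contributes to nick sealing, with its shortening raising the enzyme requirement about tenfold on this substrate. That does not identify the affected reaction step or establish a role in cells. If we later want the responsible residues, we can mutate them in groups, but I can write up the present result now.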